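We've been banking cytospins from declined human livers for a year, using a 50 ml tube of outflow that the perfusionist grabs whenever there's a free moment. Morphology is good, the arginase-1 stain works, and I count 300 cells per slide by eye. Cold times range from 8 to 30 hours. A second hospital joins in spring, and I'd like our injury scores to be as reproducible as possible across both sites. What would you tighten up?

Tighten the collection first. Cell release changes steeply during perfusion, so a tube taken at a free moment can reflect timing as much as injury. Avoid relying on the first outflow alone: badly injured rat livers shed their intact hepatocytes late and can look nearly healthy at first, though this is uncertain in human livers. If yours are machine perfused, have both sites take 50 ml from the mixed reservoir after the same recirculation time, say three hours. If they're only flushed, pool a fixed volume, mix it and take 50 ml, but don't assume a low score means little injury. Match the solution, temperature, route and pressure, and record cold time and liver weight. If pooling is impractical, sample at a fixed flushed volume.

Next, match the processing: keep tubes on ice, spin within an hour, and use the same cell loading and fixation. Add a chamber count so you can report hepatocytes per gram, since percentages shift with residual blood. Ideally, stain everything in one lab, with a control slide per batch.

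Counting 300 cells is fine, giving roughly plus or minus six percentage points at worst. Use a fixed path across the spot, blind the readers to cold time, and agree on a picture guide for clumps and fragments. Before spring, have both sites score the same 20 to 30 slides, then double-read one in ten.

On the next few livers, also take early, middle and late tubes, and compare them and the pooled sample against AST or histology. That will show how much timing matters, which sample best follows injury, and whether your existing bank needs analyzing as a separate cohort.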